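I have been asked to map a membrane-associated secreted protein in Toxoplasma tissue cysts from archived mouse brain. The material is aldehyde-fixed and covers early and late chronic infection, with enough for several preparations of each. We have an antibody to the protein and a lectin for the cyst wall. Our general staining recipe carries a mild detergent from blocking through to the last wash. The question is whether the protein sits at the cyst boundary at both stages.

That recipe bothers me. In mature cysts grown in culture and fixed with paraformaldehyde, even 0.01% saponin can wipe GRA5 off the boundary if it stays in the buffers, and older cysts suffer more. My bet is that the detergent pulls the protein out, though it might just spoil antibody binding. I suspect brain cysts could behave similarly, and an extra preparation is a cheap way to find out.

As a first try, I will give one preparation from each stage 0.01% saponin for 10 minutes and use no detergent afterwards, which preserves peripheral GRA5 in cultured cysts. Its partner will stay in detergent throughout. Serum and exposure will match, and I will score coded images.

I need that partner anyway. Brief treatment leaves the walls of 1- to 3-day cultured cysts unstained by Dolichos lectin, and I wouldn't trust it to reach everything in the matrix, so a dark interior won't establish absence.

If the boundary signal disappears only with prolonged detergent, I will call that a processing artifact and compare the stages using the short exposure.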